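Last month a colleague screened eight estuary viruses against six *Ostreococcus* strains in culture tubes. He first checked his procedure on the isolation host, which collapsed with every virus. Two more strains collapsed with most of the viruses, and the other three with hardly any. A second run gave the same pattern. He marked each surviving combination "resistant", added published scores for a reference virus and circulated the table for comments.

The table supports only "no lysis detected in liquid". The three rarely lysed strains are the main concern, because on such hosts tubes may miss something like half of the pairs that clear in soft agarose. Neither a second run nor a very susceptible control would uncover that.

He should redo the entire panel with plates and tubes side by side, from common starters and lysates, at equal light and temperature. Tubes must stay, since a pair occasionally lyses only there.

Plates need exponential-phase cells in 0.15% agarose and duplicate 3 µl spots, scored on day seven. Tubes need about 10^6 cells and 10^7 particles per ml, with the whole control-normalised fluorescence curve inspected over roughly fifteen days. He should also compute ln(final/initial particle concentration) and verify increases by titration on the isolation host against a cell-free control.

Conflicts call for a dilution series to look for discrete plaques. The revised table should separate plate lysis, liquid lysis and production, marking repeatable conflicts as assay-dependent. The reference virus needs retesting too, as its pattern may have changed.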